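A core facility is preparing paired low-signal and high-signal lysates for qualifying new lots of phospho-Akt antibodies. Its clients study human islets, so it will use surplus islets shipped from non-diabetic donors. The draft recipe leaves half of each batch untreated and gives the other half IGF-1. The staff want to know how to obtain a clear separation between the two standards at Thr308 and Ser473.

The separation depends on how much signal travels from the receptor through IRS proteins and PI3K to Akt. As a rough model, the Akt rise equals receptor activation multiplied by the fraction that IRS transmits.

IGF-1 increases the first factor. In shipped human islets, however, chronic mTOR/S6K1 feedback often shrinks the second, even without diabetes. The product then stays small at saturating ligand, and a good antibody could fail qualification. It follows that the high standard needs both receptor stimulation and reduced mTOR activity.

Therefore, incubate recovered islets in serum-containing medium with 100 ng/mL IGF-1 plus MSDC-0160 for 90 minutes at 37°C. Compare 10, 20 and 50 µM, keeping the smallest amount that clearly increases both sites. Lyse cold with phosphatase and protease inhibitors.

The model predicts that phospho-Akt/total Akt will be higher with the pair than with vehicle or IGF-1, while phospho-S6/total S6 will be lower. Because laboratories have had differing outcomes, test both predictions for each donor with a trusted antibody lot. Where IGF-1 alone repeatedly separates the standards, the original recipe is enough.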